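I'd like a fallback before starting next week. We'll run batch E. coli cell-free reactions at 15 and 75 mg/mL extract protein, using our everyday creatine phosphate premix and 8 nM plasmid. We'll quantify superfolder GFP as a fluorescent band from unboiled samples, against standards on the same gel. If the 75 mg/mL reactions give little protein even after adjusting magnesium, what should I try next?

Extract autofluorescence is an unlikely culprit, because your gel separates the reporter from that background. Look instead at what stays constant while one ingredient increases fivefold. A dose is only optimal for the mixture in which it was tuned, and it may serve a very different mixture badly.

For you, that dose is the nucleoside triphosphates (NTPs). At everyday levels, extract this concentrated can make a small fraction of what dilute extract makes, and you might discard a perfectly good preparation. Nucleotide consumption and ATP's effect on protein solubility may both be involved, but nobody is sure.

Raise the NTPs next, because their optimum increases with the extract, even though high levels suppress ordinary reactions. Begin with 2 mM each of ATP and GTP, 1.34 mM each of CTP and UTP, and about 14 mM added magnesium. Compare that with half and one and a half times those NTP amounts at both extract concentrations, then refine magnesium. Expect recovery toward your dilute yield, with little beyond it.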